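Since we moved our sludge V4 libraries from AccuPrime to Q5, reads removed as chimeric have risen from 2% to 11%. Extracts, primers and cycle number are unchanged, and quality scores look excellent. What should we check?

The likeliest cause is the enzyme change itself, as Q5 can make several times more chimeras than AccuPrime on V4. High fidelity reduces substitutions but doesn't prevent unfinished strands from priming on another template, and those chimeras sequence with excellent quality scores. Denoising removes most base errors anyway, whereas chimera callers miss many chimeras.

The gap may depend partly on buffer and cycling, so I'd check these:

1. Look for overamplification. The same cycle number can be too many with a more efficient enzyme, so compare yields with your old libraries or follow a few reactions by qPCR. Stop before plateau, usually at 20 to 25 cycles with 1 to 10 ng of template, and keep any indexing PCR to about eight cycles.
2. Compare extension times. If you adopted Q5's short recommended extension, try 60 seconds at 72 °C so more strands finish. Slower ramping can also help.
3. Check annealing and primer concentration. Q5 generally needs a higher annealing temperature and 0.5 µM of each primer. Use NEB's calculator on the target-binding portions, then run a gradient, bearing in mind that excessive stringency loses mismatched taxa.
4. Confirm that processing is identical. Untrimmed degenerate primers can inflate DADA2 chimera calls, as can changed pooling settings. Proofreading enzymes can also edit primer ends, so check that trimming still works.

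Start by running old and new reads through the same pipeline, since that costs nothing. If the gap persists, take three sludge extracts and a mock community through AccuPrime, current Q5, Q5 with five fewer cycles, and Q5 with longer extension. In the mock, count reads at least three bases closer to a two-parent chimera of the known sequences than to any single reference. This shows what your caller misses or wrongly removes. Choose on chimeras, denoised errors and usable yield.

An 11% loss is within the usual range for 16S work, so the existing libraries are probably usable if depth is adequate, though missed chimeras may inflate richness. Unless tuning closes the gap, I'd go back to AccuPrime, particularly for an ongoing time series. KAPA HiFi is another low-chimera candidate, but watch for low yields and primer dimers. Polymerases also differ in taxonomic bias, so sequence some extracts with both before combining datasets, and record the enzyme as a batch variable.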